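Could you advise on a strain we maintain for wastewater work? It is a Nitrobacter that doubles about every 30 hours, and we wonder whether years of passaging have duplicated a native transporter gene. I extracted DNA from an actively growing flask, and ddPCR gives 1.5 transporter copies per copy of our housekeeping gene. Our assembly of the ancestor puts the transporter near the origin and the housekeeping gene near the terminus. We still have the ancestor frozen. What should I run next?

Remeasure the transporter against a single-copy gene within about 10 kb, in both strains. Replicating chromosomes carry extra copies of origin-proximal DNA, so one gene copy could read 1.5. Slow doubling does not exclude this, because replication may also be slow. Harvest replicate cultures at matching growth stages and measure neighbor/housekeeping too, since a large duplication could include the neighbor. If transporter/neighbor is near 1 and neighbor/housekeeping is similarly elevated in both strains, the data support one copy. If either ratio reproducibly exceeds the ancestor's, sequence the strain.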